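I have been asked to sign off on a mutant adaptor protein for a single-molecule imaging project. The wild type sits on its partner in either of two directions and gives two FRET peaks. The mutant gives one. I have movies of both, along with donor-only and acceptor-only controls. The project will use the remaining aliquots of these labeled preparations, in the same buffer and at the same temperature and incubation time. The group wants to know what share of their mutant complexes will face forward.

A FRET histogram describes molecules that carry dyes, including whatever those dyes do to binding. So I first need to ask whether the molecules I counted are the ones the group cares about.

Trouble comes when a mutant is checked with dyes and then used without them. Even a terminal dye can destabilize one orientation, so that a weak mutation looks like a knockout while labeled wild type keeps both peaks. In that case I would need to measure labeled and unlabeled mutant with an independent readout.

Here, though, the project uses these very aliquots under matching conditions. Any help the dye gives the mutation will still be there. I can take the fractions straight from the movies.

1. I will select complexes with one active donor and one active acceptor, keeping only frames before bleaching.
2. I will subtract background and correct for donor leakage, direct acceptor excitation and the relative detection of the two dyes.
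3. I will calculate E = IA/(IA + ID) from the corrected acceptor and donor intensities. Each complex gets equal weight, so long traces do not dominate.
4. I will locate the two wild-type peaks and assign their directions from the expected dye distances.
5. I will fit the mutant with both components, using the wild-type positions and widths as guides. The forward fraction is the forward area divided by the total area.
6. I will resample complexes for a confidence interval and check agreement between movies. If the reverse component is undetectable, I will give an upper limit. With well-separated peaks and no reverse events among N independent complexes, the 95% limit is about 3/N.

My sign-off will state the fraction together with the construct, dyes and conditions it applies to. This job needs no further assay.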